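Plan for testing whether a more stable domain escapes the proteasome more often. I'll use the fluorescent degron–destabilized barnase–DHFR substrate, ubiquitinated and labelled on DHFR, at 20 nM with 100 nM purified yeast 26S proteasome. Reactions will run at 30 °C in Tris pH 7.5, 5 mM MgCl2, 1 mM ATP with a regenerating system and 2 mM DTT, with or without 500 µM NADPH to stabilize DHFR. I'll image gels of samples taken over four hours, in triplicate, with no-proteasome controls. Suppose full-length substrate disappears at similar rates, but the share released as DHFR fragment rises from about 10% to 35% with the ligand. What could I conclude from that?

With 100 nM proteasome and 20 nM substrate, you are near single-turnover conditions, so the fragment share mainly reports a competition at DHFR between unfolding and release. Going from 10% to 35% changes the ratio of degradation to release from 9 to about 1.9, roughly fivefold.

Could NADPH produce that by acting on the proteasome? It is an adenine nucleotide at half the ATP concentration, but it lacks the triphosphate and carries a bulky nicotinamide riboside and an extra phosphate, making it a poor competitor at the ATPases. Your regenerating system also keeps ATP well above what the motors need. A direct effect would have to shift the partition fivefold while leaving engagement and barnase degradation apparently unchanged. Similar loss of full-length substrate doesn't strictly exclude this, since those steps may be less demanding on the motor, but it argues against general inhibition. Binding to DHFR, its natural partner, is a much simpler explanation.

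The ligand should also last. NADPH is in 25,000-fold excess over substrate and roughly a hundred times or more above its dissociation constant, which is around micromolar or below. It decays slowly in Tris at pH 7.5, and there is no dihydrofolate to drive its consumption. Even losing half over four hours would leave DHFR essentially saturated.

You could therefore conclude that stabilizing DHFR makes it escape more often after the proteasome has begun degrading the substrate, with about a fivefold fall in unfolding relative to release and little change in initiation. Slower unfolding of the ligand-bound domain is the likeliest cause, although the fractions alone give only the ratio of the two rates. The relevant stability is resistance to pulling from the barnase side, so don't convert the shift into a global folding energy.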